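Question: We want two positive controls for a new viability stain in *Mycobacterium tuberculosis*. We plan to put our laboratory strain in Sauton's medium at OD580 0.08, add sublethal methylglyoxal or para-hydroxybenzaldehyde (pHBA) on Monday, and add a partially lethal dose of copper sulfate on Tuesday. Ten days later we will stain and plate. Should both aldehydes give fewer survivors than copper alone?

Best answer: You have two different compounds on one timetable. A setting shared by unlike candidates favors whichever happens to work best there, and the other may look inert or even act backwards. Sensors built from aptamers, short DNA strands that bind a target, have this trouble with temperature. A working strand can fall silent or reverse its signal, probably because its unbound shape changes.

Your shared setting is the day between aldehyde and copper. No analogy could tell you which compound that suits, but it happens to be pHBA, which increases killing when given 24 hours ahead and appears protective when given with copper. Methylglyoxal sensitizes when added with copper and protects when added beforehand. It may induce defenses, though that is unproven. So expect fewer survivors with pHBA and more with methylglyoxal, by an unknown margin. You would lose one control and might doubt a perfectly good stain.

Because timing can reverse each aldehyde's effect, schedule them separately. Add 1.2 mM pHBA on Monday, and add freshly diluted methylglyoxal with the copper on Tuesday, at a dose that is nontoxic alone. Use several copper concentrations around 30 µM, and give each schedule untreated, copper-only and aldehyde-only wells with equal time in the medium.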